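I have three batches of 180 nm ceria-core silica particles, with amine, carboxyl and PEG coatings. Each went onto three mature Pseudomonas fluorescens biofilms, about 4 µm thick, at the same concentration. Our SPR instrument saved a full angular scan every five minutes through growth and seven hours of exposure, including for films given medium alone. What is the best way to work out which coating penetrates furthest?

Follow how shallow the plasmon dip becomes. Particles reaching the bottom 300–400 nm scatter or absorb light there, raising the reflectivity at the minimum. They also push the resonance angle up, but loosening of the biofilm pulls it down. The angle can therefore fall throughout a seven-hour exposure with any of your coatings, even one that penetrates well.

1. Export the scans without individual rescaling, which could erase the depth changes you need.
2. Fit a narrow region around each dip to obtain its angle θ and minimum reflectivity R.
3. Check that both had plateaued before the injection time, t₀. During growth, θ normally climbs, while R may rise briefly and subside.
4. Compute ΔR = R(t) − R(t₀) and Δθ = θ(t) − θ(t₀). Subtract the corresponding changes in the medium-only films and plot both against time.
5. Rank the coatings by how far and how quickly ΔR rises, counting only sustained changes larger than control and replicate variation. This is your main result.
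6. Plot ΔR vertically against Δθ. Upward movement suggests penetration even if the trace also moves left. A horizontal trace suggests weak interaction.
7. Extend a repeat to 24–48 hours if possible. An eventual rise of θ above baseline supports accumulation at the base.
8. Fit a Fresnel model with separate basal and bulk biofilm layers, and look for a higher imaginary refractive index in the basal one. Expect poor fits once the film becomes heterogeneous.
9. Confirm depth by confocal imaging, since particle-induced restructuring can raise R too.

Do not build the analysis around the waveguide feature near the total internal reflection edge. In films this thin, it can disappear as the edge rounds, and rounding also happens with ordinary maturation.

Your matched batches make a fair comparison, but this readout has been examined in very few conditions. Let your own long run establish the timing.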